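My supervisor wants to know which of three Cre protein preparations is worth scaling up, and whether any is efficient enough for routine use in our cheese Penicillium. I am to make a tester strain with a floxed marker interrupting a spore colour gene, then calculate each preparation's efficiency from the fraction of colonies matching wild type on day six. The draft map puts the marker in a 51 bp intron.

That fraction measures efficiency only if excision restores colour. The residual loxP can badly weaken a gene from within a tiny intron, even with its splice signals untouched, so I might reject good enzyme because its excisants look faint.

I will rebuild the map with the cassette about 7 bp upstream of the start codon, deleting nothing and introducing no start codon. It can still abolish colour there, with little lasting effect. Since reports are few and conflicting, I will calibrate the scoring day and threshold on PCR-confirmed excisants beside wild type before judging any preparation.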